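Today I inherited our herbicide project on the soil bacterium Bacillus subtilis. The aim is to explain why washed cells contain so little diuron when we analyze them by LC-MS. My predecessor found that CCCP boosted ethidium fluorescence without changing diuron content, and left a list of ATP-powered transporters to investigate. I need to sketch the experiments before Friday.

My first instinct was to accept that list, but the dye only shows that CCCP affected ethidium under those conditions. Diuron could still leave through a proton-driven pump. That warning rests on very limited mycobacterial evidence, so I need a test in Bacillus itself.

I'll widen the list and deplete each candidate with inducible CRISPRi. Because losing a membrane protein might simply make cells leaky, I'll also fix half of each culture in 4% paraformaldehyde for an hour. In ethidium controls, fixed at 2%, the CCCP response should vanish while a known wall defect remains visible.

Using signals normalized to an internal standard, accumulation is pellet signal / (initial medium signal × optical density). Live and fixed samples each get their own depleted-to-undepleted ratio. If only the live ratio exceeds one across replicates, I'll suspect efflux. If both do, I'll suspect the envelope.

Last comes complementation with guide-resistant active and inactive versions, similarly expressed. Only the active one should lower diuron. I must also check for metabolism-dependent uptake or breakdown, since either would undermine the fixed comparison.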